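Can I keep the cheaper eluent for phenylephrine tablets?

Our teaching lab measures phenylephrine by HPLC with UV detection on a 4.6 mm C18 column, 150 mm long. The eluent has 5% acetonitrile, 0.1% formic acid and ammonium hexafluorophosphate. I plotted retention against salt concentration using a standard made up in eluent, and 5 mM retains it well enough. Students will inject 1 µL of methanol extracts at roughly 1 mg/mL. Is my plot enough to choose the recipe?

No, because it tells you where the peak elutes, and the students' solvent may change its shape. With only a little chaotropic anion retaining a polar base, methanol injections can yield distorted, irreproducible peaks even at less than 0.1% of the column's void volume. Your standard in eluent never tested that. This behavior is known for nicotine on limited evidence, so phenylephrine needs its own check.

I would budget for 20 mM salt in the aqueous portion and have the class make their final solutions in mobile phase. Control run time through acetonitrile content or temperature. If cost and the extraction really tie you to 5 mM and methanol, set the injector to 0.5 µL.

Before term starts, run the most concentrated student-style extract about six times at the chosen volume. Lay the traces over each other and look for changing shoulders, widths and tails, even if the areas agree. If you see any, compare both diluents with the same amount of drug, then alter the volume while holding that amount fixed. This separates a solvent problem from too much analyte.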